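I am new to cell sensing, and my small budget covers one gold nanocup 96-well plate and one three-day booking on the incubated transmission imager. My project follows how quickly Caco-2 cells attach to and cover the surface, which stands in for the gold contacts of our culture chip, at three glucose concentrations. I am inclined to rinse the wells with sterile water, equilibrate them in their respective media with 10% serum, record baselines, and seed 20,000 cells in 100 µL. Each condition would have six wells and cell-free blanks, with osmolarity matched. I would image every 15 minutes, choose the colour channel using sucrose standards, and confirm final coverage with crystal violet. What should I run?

The imager will report any change in transmitted colour, whether it arises at the gold or in the liquid above it. Serum protein will coat the cups, but equilibrating before the baseline should absorb most of that shift, and the blanks will track the remainder. Glucose changes the refractive index slightly, which each well's own baseline handles. The cells are far too large to disappear into the cups, and about 60,000 per square centimetre should leave room to watch them spread. None of this calls for a change.

The glucose, however, will not stay glucose. Caco-2 cells turn much of it into lactate, acidifying the medium. If my medium contains phenol red, as most do, it will yellow and pass more green light, close to where these sensors are often read. That could produce a smooth, glucose-dependent curve that looks like coverage. Cell-free blanks will not acidify, sucrose standards will not reveal the problem, and one final crystal violet stain cannot validate the shape of a time course. I cannot predict the size of the effect, but it could plausibly rival the surface signal.

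Consumption also threatens the comparison itself. At 5 mM, 100 µL holds only half a micromole of glucose, which a growing monolayer could largely use up within three days. Early attachment should be unaffected, but a late slowdown might reflect starvation. Feeding midway would disturb the temperature and the optical baseline, so a larger starting volume is the easier remedy, though it may only postpone depletion.

I will run the planned layout in phenol-red-free medium for all equilibration, blanks and cultures, and seed the same 20,000 cells in 200 µL, recording baselines at that volume too. The sucrose channel selection, 15-minute imaging and crystal violet endpoint stay as they are.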